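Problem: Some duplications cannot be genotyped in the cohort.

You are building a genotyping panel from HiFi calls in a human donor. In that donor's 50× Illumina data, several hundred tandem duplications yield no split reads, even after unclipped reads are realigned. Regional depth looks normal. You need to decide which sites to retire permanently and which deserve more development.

Diagnosis: Retiring them all as identical to the reference would discard many distinctive junctions. Expect roughly three quarters to be distinguishable, usually with very few correct reads across them. Normal depth hides this because it includes noisy reads and other repeat copies.

Test: Build a consensus of each variant haplotype with 2 kb flanks. Require one structural variant of the expected size, three or more closely matching spanning long reads, and no residual variants, since a faulty consensus imitates poor sequencing.

Align every read-length window crossing a breakpoint to the local reference, both unchanged and with only the duplication introduced. Expected support (ES) is the share scoring better on the edited version. Next, map the donor's short reads to the consensus and count those crossing without mismatches or indels. Supported duplications provide your baseline.

Action:
- With ES below 0.3, drop the site from junction-based genotyping.
- With ES of at least 0.5 and under five clean reads, keep it for retesting with other sequencing, though rescue is not guaranteed.
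- With both high, inspect aligner and caller thresholds.
- Leave intermediate scores and complex loci undecided.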